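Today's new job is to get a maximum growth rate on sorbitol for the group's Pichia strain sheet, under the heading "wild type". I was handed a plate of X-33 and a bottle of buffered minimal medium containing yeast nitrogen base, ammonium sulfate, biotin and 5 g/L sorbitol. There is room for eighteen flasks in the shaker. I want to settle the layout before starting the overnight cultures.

The routine would be to use the bottle as supplied and fit a growth curve, but I could end up blaming sorbitol for slowness caused by a histidine shortage. X-33 passes as His+ even though its His4 carries the C557G defect, which makes it grow slowly unsupplemented.

So histidine has to go into the overnights as well as the measurement flasks. I will set up triplicates with 40 and 80 mg/L filter-sterilized L-histidine, plus controls with none, each from a matching overnight. Hourly readings will give me µ from the straight stretch of ln(OD) against time. If 80 beats 40, I will double again until the rate levels off.

I don't know how much this matters on sorbitol, where growth is slow anyway. Calculating 1 − µ(without)/µ(with) will tell me.

The heading needs attention too. Histidine won't undo the more than 70 other mutations that came from GS115. The remaining nine flasks go to Y-11430 (CBS7435), which will supply the wild-type entry. X-33 gets its own row, with the dose stated.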